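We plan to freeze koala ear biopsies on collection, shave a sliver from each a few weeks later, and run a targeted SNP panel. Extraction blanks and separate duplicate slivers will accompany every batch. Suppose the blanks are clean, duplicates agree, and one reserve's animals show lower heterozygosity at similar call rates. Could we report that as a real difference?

Contamination or miscalling would be the first doubt, but clean blanks and matching duplicates make either unlikely.

Freezing and shaving may sound alarming, because it leaves most loci uncalled in faecal pellets. Those are better shaken fresh in lysis buffer, with only the wash frozen and extracted. The probable reason is that their host cells form a thin coat over plant waste and inhibitors, which a blade separates poorly.

Your slivers, though, are koala tissue throughout, and frozen tissue is standard material for genotyping. Freeze, shave and extract as planned, and apply your normal filters. You could then report lower heterozygosity at these loci in that reserve, with the usual confidence interval.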